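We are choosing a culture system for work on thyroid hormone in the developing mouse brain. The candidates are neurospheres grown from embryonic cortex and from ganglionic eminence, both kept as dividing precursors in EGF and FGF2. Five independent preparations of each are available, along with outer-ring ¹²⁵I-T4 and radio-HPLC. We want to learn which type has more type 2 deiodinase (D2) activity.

The comparison will rest on sonicated spheres. Feeding tracer to live spheres and counting T3 in their medium would detect only hormone that survives and leaves the cells. In precursor-rich cerebral organoids, that readout can miss active D2 altogether, possibly through retention of T3 or its breakdown by type 3 deiodinase (D3). Whether mouse neurospheres behave similarly is uncertain, and we can check by testing medium from sister cultures.

**Preparation.** Collect several pools from each preparation at identical passage and culture age, and rinse them in cold PBS. Sonicate on ice in 0.1 M phosphate, 1 mM EDTA and 0.25 M sucrose. Withdraw a sample for the protein assay before bringing dithiothreitol to 20 mM. Clean the tracer on LH-20 that morning.

**Reaction.** Start with 75 µg protein, about 100,000 cpm tracer and 1 nM T4 in 200 µL of the same buffer. Every tube also receives 10 nM unlabeled T3, which competes with the labeled product for D3. Hold samples and tissue-free blanks at 37°C for two hours. Extract each whole reaction with 400 µL cold methanol, so that protein-bound hormone is recovered too. Spin, dilute the supernatant in 20 mM ammonium acetate, and run the HPLC.

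**Pilot.** Adjust protein and time until product accumulates linearly and under 20% of the T4 is used. Require roughly equal gains in labeled T3 and iodide, suppression by 100 nM unlabeled T4, and little inhibition by 1 mM propylthiouracil. Add more unlabeled T3 if T2 or reverse T3 is seen.

**Analysis.** Subtract the blank from the fraction of counts in T3, and double the remainder to allow for label released as iodide. Multiply by total pmol T4 and divide by mg protein and by hours. Each preparation contributes the mean of its pools. With T4 held constant, these means rank the two sources by enzyme capacity, which may differ from their T3 output while alive.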